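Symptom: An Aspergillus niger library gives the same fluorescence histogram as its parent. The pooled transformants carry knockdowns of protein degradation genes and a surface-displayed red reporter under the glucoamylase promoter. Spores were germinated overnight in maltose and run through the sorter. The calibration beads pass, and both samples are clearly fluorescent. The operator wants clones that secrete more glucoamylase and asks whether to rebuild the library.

Likely cause: Degradation probably limits output only under heavy secretion, so improved clones can look ordinary as germlings.

Remedy: Keep the library and sort it after days of induction.

1. Follow glucoamylase in the parent's medium, and harvest both cultures once it rises strongly. Try 72 hours first.
2. Mycelium clogs the nozzle, so digest it to protoplasts. Start with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer at 30 °C. Even a surface reporter can leave usable signal after digestion.
3. Filter, hold in about 1 M sorbitol, and look for a tail beyond identically treated parent protoplasts. If there is none, harvest later.
4. Sort the brightest at low pressure into wells of minimal medium with 2% glucose and 1 M sorbitol. Collect triple the number needed, since most may die.

Check: This approach comes from limited experience with Trichoderma, and the timing explanation is unproven. Confirm that your protoplasts fluoresce, then compare secreted activity in flasks against a marker-matched parent and random transformants.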